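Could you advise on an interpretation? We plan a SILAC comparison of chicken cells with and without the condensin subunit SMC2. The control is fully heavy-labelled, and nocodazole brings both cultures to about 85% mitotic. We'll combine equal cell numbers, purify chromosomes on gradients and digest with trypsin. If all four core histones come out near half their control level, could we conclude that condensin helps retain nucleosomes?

The usual objection would be contamination by interphase nuclei, but your high, matched mitotic indices make that an unlikely explanation.

My concern is that you equalise the samples before a purification and measure them after it. Whenever a treatment changes what ends up in the waste, the retained material misreports its effect. Cultured mouse intestine, for example, sheds its villi into the medium, and can seem unresponsive to a stimulus because the responding cells were poured away.

Chromosomes short of condensin are probably fragile, and sharing a tube with normal ones won't get them through lysis and gradients. Expect to recover about half as many. That alone would give your histone result, even with every nucleosome in place, so you couldn't draw that conclusion.

Normalising those data to histone H4 may not rescue them, possibly because background proteins don't fall with chromosome yield. Instead, isolate heavy and light chromosomes separately, pooling about three preparations of each. Measure DNA with PicoGreen before adding SDS, and combine equal masses. Check that the core histone ratios are near one, and only then divide every ratio by that of H4. If histones stay low, recheck the DNA assay and compare micrococcal nuclease ladders for a real change before using H4 as your reference.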